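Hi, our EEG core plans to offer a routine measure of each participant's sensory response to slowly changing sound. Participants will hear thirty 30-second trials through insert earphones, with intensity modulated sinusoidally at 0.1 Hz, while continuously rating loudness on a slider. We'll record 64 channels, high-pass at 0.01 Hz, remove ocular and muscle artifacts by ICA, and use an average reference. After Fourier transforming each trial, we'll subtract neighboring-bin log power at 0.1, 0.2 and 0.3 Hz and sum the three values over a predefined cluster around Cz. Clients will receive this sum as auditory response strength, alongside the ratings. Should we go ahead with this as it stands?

Your sum measures auditory response strength only if the power at those frequencies comes from hearing the sound, so the question is what else could contribute. The 0.01 Hz high-pass leaves 0.1 Hz essentially intact, and insert earphones make stimulus pickup unlikely. Each trial contains exactly three cycles, so all three targets fall on Fourier bins. Those bins are coarse, and the steep background spectrum biases neighbor subtraction, but for power falling as frequency squared, using the adjacent bins gives only about half a decibel at the fundamental. Sweat and electrode drift add noise but should not generally peak at your targets.

The slider is harder to dismiss. Participants tracking loudness will move a hand at 0.1 Hz, locked to the stimulus. Movement speed peaks twice per cycle, contributing at 0.2 Hz, and uneven tracking adds further harmonics. Motor preparation, execution and somatosensory feedback all produce slow potentials over central scalp, right under your Cz cluster. They therefore share the frequencies and location of the response you want, and could plausibly match or exceed it.

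Your processing does not separate them. Neighbor subtraction preserves any narrow peak, whatever its source. Removing ocular and muscle components leaves cortical motor activity, as does average referencing. Regressing out the slider trace would also remove auditory signal, because the ratings closely follow the sound. Two participants with identical sensory responses could thus receive different scores simply because one moves more vigorously.

You should not offer it as it stands, because there is a substantial risk of reporting movement and tracking activity as auditory strength. Compute the measure from listening-only trials with the hands still, and collect the loudness ratings in a separate block afterward.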